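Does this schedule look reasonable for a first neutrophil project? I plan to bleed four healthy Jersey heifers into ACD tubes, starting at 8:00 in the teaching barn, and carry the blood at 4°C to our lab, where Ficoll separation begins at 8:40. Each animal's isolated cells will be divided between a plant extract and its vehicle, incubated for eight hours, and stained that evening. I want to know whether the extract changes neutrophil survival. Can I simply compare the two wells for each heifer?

Yes, your schedule and the paired comparison are both sound.

An evening readout would worry me if the blood spent the day in the refrigerator before isolation. With healthy heifer blood at 4°C, viability after isolation holds near 90% for three hours and drops to roughly 80% at six. After twelve, at least a third of the cells stain as apoptotic. Your isolation, though, begins forty minutes after the first bleed. Both treatments also come from the same preparation, so they have identical storage histories. The eight hours in culture are the experiment itself, and the vehicle well shows how many cells die over that period without the extract.

Here is how I would run it:

1. Prepare the reagents beforehand, then bleed the heifers and write down the times as usual. ACD is fine.
2. Carry the tubes at a steady 4°C. Keep them from touching ice, which can clump cells.
3. Begin separation at 8:40, remove the red cells by your normal lysis procedure, then wash and count the neutrophils.
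4. Stain a small portion of each preparation to record its starting viability.
5. Divide the remainder between extract and vehicle wells, using equal cell densities and solvent concentrations, and incubate them together for eight hours.
6. Collect the cells from all wells in the same way. Label them with CH138A antibody to identify neutrophils, and with annexin V and propidium iodide, using your usual unstained and single-stain controls.
7. Gate out only debris. Score neutrophils negative for both annexin V and propidium iodide as viable, since dye exclusion by itself misses early apoptosis.
8. Subtract vehicle viability from extract viability for each heifer. Report the four differences, their mean and a confidence interval, with the animal as the replicate.

You have no need for a separate storage experiment, so go ahead with the timetable you have.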